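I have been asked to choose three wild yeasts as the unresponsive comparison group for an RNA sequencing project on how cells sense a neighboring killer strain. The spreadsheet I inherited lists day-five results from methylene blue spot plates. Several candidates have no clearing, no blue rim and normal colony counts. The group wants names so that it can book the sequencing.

My comparison group could contain responders, which would hide the very genes we want. Those three columns all report harm, and an unharmed lawn can still develop a late, raised white halo of elongated cells. Nobody knows how often, so I need to check ours. I will replate the candidates against the killer and its cured derivative, incubating until a known halo-forming pair shows its ring. Then I will compare elongated-to-normal cell ratios beside both spots and in distant lawn. Only candidates that also show no halo or shape change will qualify.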